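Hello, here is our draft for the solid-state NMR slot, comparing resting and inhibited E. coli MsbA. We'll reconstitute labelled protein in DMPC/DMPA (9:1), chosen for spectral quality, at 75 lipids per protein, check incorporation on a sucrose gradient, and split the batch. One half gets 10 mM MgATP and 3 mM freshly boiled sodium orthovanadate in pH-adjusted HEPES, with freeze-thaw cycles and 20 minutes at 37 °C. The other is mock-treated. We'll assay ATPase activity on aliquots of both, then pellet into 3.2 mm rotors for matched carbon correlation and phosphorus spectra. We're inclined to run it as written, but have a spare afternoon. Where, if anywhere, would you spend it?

Vanadate has the most opportunities to do something besides trap MsbA. It can form decavanadate, which binds proteins in its own way, but fresh boiling and pH control address that. It can also be reduced to paramagnetic vanadyl, which would weaken signals in just one sample. You list no strong reductant, though, and HEPES complexes vanadate only weakly, so I see little reason to go looking for it. Cleavage at the nucleotide site requires ultraviolet irradiation, which none of your steps supplies.

Magnesium also binds phosphatidic acid, so it could cluster the DMPA and stiffen the bilayer. Here it arrives with ATP, which keeps most of it complexed, and DMPA makes up only a tenth of the lipid. A modest headgroup effect remains possible, while a gross change in the membrane should appear in the phosphorus spectra you are already recording. The ATP contributes phosphorus signals of its own, as do its hydrolysis products, but the free species tumble rapidly and are largely rejected by cross-polarization. Its unlabelled carbons will contribute almost nothing to the correlation spectra.

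Freezing and thawing gets nucleotide to inward-facing sites, but it also fuses vesicles and can damage protein. Likewise, warming to 37 °C permits turnover while taking the lipids through their melting transition. The mock half shares that history, so neither step should masquerade as inhibition. An active mock sample beside a strongly inhibited treated one will show that functional protein survived and that the reagents reached most of it.

The sucrose gradient comes before the split, so it cannot treat the halves differently, and it covers the worry about poor incorporation at 75 lipids per protein. Pelleting removes most of the free inhibitor, but trapped ADP and vanadate leave slowly, and the pellet retains some treatment buffer. Bound nucleotide in the phosphorus spectrum will then report on the state inside the rotor itself.

The plausible failures are either limited by your conditions or visible in measurements you have already planned. Keep the afternoon and run it as written.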